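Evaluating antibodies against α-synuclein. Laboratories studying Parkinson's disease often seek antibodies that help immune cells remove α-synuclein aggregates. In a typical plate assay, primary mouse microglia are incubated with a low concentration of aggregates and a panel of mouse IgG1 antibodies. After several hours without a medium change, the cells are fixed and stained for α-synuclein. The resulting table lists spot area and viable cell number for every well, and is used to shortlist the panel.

The natural first move is to shortlist the brightest wells, on the reasoning that those cells ate most. Yet a cell that digests its cargo quickly may contain very little. With low-dose tau, antibodies that engage Fcγ receptors can roughly halve microglial staining, whereas preventing engagement can double it as poorly cleared complexes build up. Evidence for that behaviour is limited, and α-synuclein may differ, so establish the direction before ranking anything.

For each well, find S, the above-background spot area per viable cell, and calculate R = S(candidate)/S(matched isotype). Test candidates alongside their effectorless D265A versions, or with anti-CD16/CD32 added 1.5 hours earlier and titrated up to about 3 µg/ml. If R is below 1 and rebounds when engagement is lost, shortlist by the largest 1 − R across doses and three preparations. A rebound with identical variable domains also argues against epitope masking.

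Bafilomycin A1 rescue can support lysosomal involvement, but include aggregate-only wells because it inhibits basal degradation too. To study uptake itself, also measure α-synuclein loss from the medium.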